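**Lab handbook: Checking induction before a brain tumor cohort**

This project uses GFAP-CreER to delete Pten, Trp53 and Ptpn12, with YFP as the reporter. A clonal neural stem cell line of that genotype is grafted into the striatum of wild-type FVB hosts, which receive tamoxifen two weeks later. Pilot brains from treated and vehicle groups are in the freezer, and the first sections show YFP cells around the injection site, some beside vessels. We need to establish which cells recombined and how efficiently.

1. **Establish which cells carry the driver.** In a germline GFAP-CreER mouse, occasional skin endothelial cells can recombine. They form no vascular lesions after Pten/Trp53 loss, but this triple deletion can produce angiosarcoma in almost every animal, so those mice need a deliberate search of CD31-stained vessels. Here, the driver and floxed alleles exist only in a neural clone. Host endothelium has neither, so proceed with ordinary graft characterization and omit the skin survey.

2. **Section through the whole graft and adjacent brain.** Neural cells often migrate along vessels, and sampling only the needle track would miss them.

3. **Co-stain YFP with GFAP, SOX2, OLIG2 and NeuN.** These markers cover the clone and its expected descendants. Report each as a proportion of YFP cells per host.

4. **Process vehicle brains identically.** Any YFP cells there reveal recombination without tamoxifen.

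5. **Measure recombined and intact floxed alleles in dissected grafts by quantitative PCR.** Loci differ in efficiency, so YFP alone does not prove that all three genes were deleted.

6. **Start the cohort once deletion is confirmed.** Standard weight and neurological checks suit tumors expected at the graft.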